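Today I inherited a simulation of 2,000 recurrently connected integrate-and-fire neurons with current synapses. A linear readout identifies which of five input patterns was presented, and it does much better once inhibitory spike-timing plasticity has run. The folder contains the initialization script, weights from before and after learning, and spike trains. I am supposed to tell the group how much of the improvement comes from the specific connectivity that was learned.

My first instinct is to shuffle the weights. But this rule fits inhibition to each cell's drive, so shuffling could destabilize firing, and I would be counting that damage as evidence for structure. I need to know how well a network does if it has the final balance without ever having learned.

With current synapses, the balance g is mean inhibitory charge per spike over mean excitatory charge per spike. I will rerun the initialization script, multiply inhibition by g_trained/g_initial, freeze the weights and keep the inputs. Sampling from the learned histogram would essentially be another shuffle.

Next I will compare rates, interval variability, correlations and principal component spectra with the trained network's, adjusting g on those alone if necessary. Every network gets its own readout. From held-out accuracies across seeds, F = (trained − matched)/(trained − initial) gives the share that balance leaves unexplained.

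I will still run the shuffle, treating accuracy below the initial level as a sign of damage. F could be almost zero despite such a collapse. If scores approach ceiling, I will repeat everything with noisier patterns.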